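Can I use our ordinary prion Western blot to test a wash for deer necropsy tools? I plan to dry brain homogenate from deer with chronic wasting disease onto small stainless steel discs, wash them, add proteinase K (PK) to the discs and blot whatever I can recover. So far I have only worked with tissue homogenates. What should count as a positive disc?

Bands in a digested lane come from whatever prion protein (PrP) the enzyme leaves behind. In suspension, PK destroys normal PrP and trims the resistant form by roughly 6–8 kDa. However, mouse RML6 dried onto 316L beads, digested there and detected with POM1 survives as fainter bands at the undigested positions. Insisting on trimming makes that contamination look like a failed digest.

Deer prions on discs could give either pattern, so find out first. Under your prion containment, blot infected discs, uninfected discs and both free homogenates, with and without PK. Uninfected discs must give a strong signal that PK removes, and undried infected homogenate must shift. If either control fails, adjust the digestion and repeat. If infected discs are blank, check coating and recovery before trying the wash.

Keep uninfected discs in every experiment, dried and washed exactly like the infected ones, even if you see only a shifted core. With both controls working, call a disc positive whenever PrP survives on it, shifted or not.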